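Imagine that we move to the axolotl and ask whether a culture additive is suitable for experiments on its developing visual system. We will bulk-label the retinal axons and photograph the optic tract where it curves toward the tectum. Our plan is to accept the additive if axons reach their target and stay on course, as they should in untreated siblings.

Remember that arrival tells you only that some axons made it. In Xenopus laevis, disturbed signaling can stop many at the turn while others continue, roughly halving the tract's width. That gives us reason to check our axolotls. On blinded images, divide the greatest width after the curve by the perpendicular width at the curve, then compare with siblings. Since this is another species, first confirm that controls give a well-filled, unbranched stretch with consistent ratios, and watch for spreading at either site. Make that comparison before you accept the additive.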